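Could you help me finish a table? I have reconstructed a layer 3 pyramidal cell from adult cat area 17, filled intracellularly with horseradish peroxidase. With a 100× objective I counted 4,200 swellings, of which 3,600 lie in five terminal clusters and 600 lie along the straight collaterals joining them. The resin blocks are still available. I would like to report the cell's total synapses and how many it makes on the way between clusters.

The natural first move is to enter 4,200 and 600, one synapse per swelling. Your second entry would then be nearly double what it should be. Cluster boutons almost all form synapses, but close to half the swellings on connecting collaterals contain mitochondria and lack vesicles.

Convert the two counts separately. Keep the clusters at about 3,600, and multiply the collaterals' 600 by 0.55 to get 330. The total becomes about 3,930, only 6% lower, although the figure between clusters falls by 45%.

Next, repeat with 0.4 and 0.7, giving 240 to 420 collateral synapses and 3,840 to 4,020 overall. The factor is loosely established, so even these bounds may be tight. State the smallest swelling you accepted, as the factor probably depends on that choice.

Since you have the blocks, check it if you can. Pick swellings of all counted sizes from both compartments, section completely through each, and look for vesicles and a postsynaptic density by electron microscopy. Keep the negatives in your denominator, and compare with other filled cells before pooling.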